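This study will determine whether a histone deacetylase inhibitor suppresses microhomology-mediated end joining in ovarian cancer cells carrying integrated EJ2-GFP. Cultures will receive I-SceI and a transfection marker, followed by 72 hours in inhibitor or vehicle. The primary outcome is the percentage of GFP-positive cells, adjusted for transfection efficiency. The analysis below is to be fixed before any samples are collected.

Both treatments will also be run without I-SceI, at identical dose and duration, and those samples will be analyzed first. Drug-induced fluorescence could mask inhibition despite transfection adjustment. If background is unchanged, we will compare drug with vehicle directly. If it rises appreciably relative to the I-SceI signal, we will declare the outcome confounded and remeasure at 24 hours using pre-cut, non-replicating plasmids, dividing each treatment's transfection-normalized signal by its intact-plasmid counterpart. Background-subtracted values will count only as rough estimates, and plasmid findings as supporting evidence about chromosomal repair.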